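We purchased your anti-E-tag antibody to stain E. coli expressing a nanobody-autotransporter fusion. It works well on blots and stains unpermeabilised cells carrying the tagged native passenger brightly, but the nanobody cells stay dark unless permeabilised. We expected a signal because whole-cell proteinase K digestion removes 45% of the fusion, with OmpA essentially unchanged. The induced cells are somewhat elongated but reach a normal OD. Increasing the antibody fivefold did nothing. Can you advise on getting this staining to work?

The most likely explanation is that the E-tag isn't reaching the surface. Your bright native-passenger control shows that the antibody and protocol work, so more antibody won't help.

The 45% loss doesn't establish display. Difficult fusions can damage the envelope and let proteinase K digest internal protein while OmpA survives, and elongation suggests such stress even at a normal OD. Nanobody fusions can also stall during export, leaving the tag inside while exposing a segment that proteinase K can cut. A third possibility is that the tag is outside but masked by the nanobody or LPS.

First, repeat the digest, stopping with fresh PMSF and boiling immediately, and blot the same mock and treated samples for a soluble periplasmic marker such as MBP or SurA. If it falls about as much as the fusion, leakage could explain the whole loss. Only fusion loss clearly exceeding the marker's supports exposure, and a retained marker with a protected tagged fragment favours stalling. Also stain intact cells with labelled antigen or an anti-VHH antibody, including propidium iodide to exclude damaged cells. If they are positive, the tag is masked, so move it to the nanobody's free end or add a flexible linker of about 15 residues.

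For leakage or stalling, try five- to tenfold less inducer at 25 °C, judging success by intact-cell staining. If that fails, a small trial in a dsbA mutant can show whether disulfide formation is blocking export, though binding may suffer. Otherwise, we suggest an intimin anchor, which is well established for nanobody display.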